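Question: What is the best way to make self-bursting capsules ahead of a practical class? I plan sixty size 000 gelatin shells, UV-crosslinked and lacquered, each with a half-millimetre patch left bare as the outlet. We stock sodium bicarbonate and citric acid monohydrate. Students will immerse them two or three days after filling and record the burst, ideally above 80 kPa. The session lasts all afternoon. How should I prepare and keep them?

Best answer: Choose your method with that bare patch in mind, because it has to hold back gas while it is getting wet. Such arrangements are a race between rising pressure and failing material. Slow the pressure down, and the material gives out before much has accumulated.

This is the likely reason why the tempting method, drying all the ingredients, works badly. Hardly any bath water crosses the lacquer, and the water bound in the monohydrate helps the reaction along. Bake it out, and a capsule capable of about 120 kPa manages less than half that. Your class would miss the target even with freshly filled shells.

Use the acid as supplied, and take the moisture out of the surrounding air. Purge a glove box with nitrogen to 15–19% relative humidity. Inside it, mix 1.2 parts bicarbonate with one part acid by mass, load about 420 mg per shell and seal the seams with UV-curing glue. Close them in foil pouches before they leave the box, then heat-seal. Keep them in a cupboard and skip the silica gel and the fridge, since either can leave one shell in six or more brittle enough to fail. Pressure should hold for about three days, but firing will be slower, so have students start their capsules early in the afternoon.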